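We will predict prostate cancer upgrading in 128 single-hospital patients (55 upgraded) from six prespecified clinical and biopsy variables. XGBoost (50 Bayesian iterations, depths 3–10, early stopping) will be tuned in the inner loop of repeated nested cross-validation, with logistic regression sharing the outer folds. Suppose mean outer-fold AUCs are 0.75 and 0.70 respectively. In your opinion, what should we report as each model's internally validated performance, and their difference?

Let's follow one patient from the dataset to the final AUC. He brings six predictors and an upgrading label. Because the predictors were prespecified, his label played no part in choosing them. In each repeat he lands in one outer test fold and is set aside while the model that will score him is built.

The remaining patients enter the inner loop, where we might worry about trees up to depth 10 and 50 tuning attempts fitting chance patterns. With only 55 events, they probably will, and the winning inner score will be optimistic. But that score is left behind, and only the fitted model comes out to meet our patient. Noise learned from other men gives it no systematic help with him. To inflate the outer AUC, his information would have to reach training, for example through early stopping on the outer test fold. With stopping and any preprocessing kept inside the training data, as nesting requires, that route is closed.

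His prediction is then ranked against others in his fold, and the fold AUCs are averaged. Each model has trained on somewhat fewer than 128 patients, which makes the estimate slightly pessimistic if anything. Both methods face the same folds, so we can subtract their scores in pairs. What averaging cannot remove is the luck of which 128 men we sampled. Each AUC has a rough standard error of 0.045, and repeats reuse the same men, so we can't treat folds as independent when estimating uncertainty.

We should report internally validated AUCs of 0.75 for XGBoost and 0.70 for logistic regression, with a paired difference of 0.05 and no further optimism correction. We should add intervals that allow for overlapping folds, expecting roughly ±0.09 for each AUC. The interval for the difference may well include zero, so 0.05 is our best estimate of the advantage in this hospital's patients, without establishing superiority.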